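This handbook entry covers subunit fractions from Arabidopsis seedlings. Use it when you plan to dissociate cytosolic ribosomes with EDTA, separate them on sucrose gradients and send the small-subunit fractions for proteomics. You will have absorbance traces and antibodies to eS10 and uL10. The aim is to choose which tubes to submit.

Choosing tubes from a quick eS10 blot risks submitting fractions with no small subunits in them. In HeLa lysate containing CHAPS and heparin, 30 mM EDTA shifts eS10 to lighter fractions, leaving none detectable at the 40S peak. Whether plants share this behaviour is not established, so test it here.

1. Run treated and untreated portions of one extract. Loss of the polysome and 80S peaks confirms dissociation.
2. Store every tube, including the top ones, because displaced proteins otherwise appear to be lost.
3. Extract RNA and protein from aliquots. Locate 18S and 25S rRNA, the plant counterpart of 28S, against each trace. Native positions are unreliable because dissociated subunits sediment more slowly.
4. Blot the full series with input. Require intact rRNA and full-length bands, since degradation can resemble release.
5. Approve an antibody as a marker only if its signal follows the corresponding rRNA. Belonging to a subunit does not guarantee staying on it.

Submit the tubes that contain the 18S peak, wherever the eS10 signal falls.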